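A yeast geneticist naturally assumes that a working phosphate transporter will rescue cells lacking their own. Yet a weak one can give no growth, probably because it must supply the cell's whole phosphorus demand before colonies appear. Whenever a test asks for more than the function itself, real contributors can go unrecorded.

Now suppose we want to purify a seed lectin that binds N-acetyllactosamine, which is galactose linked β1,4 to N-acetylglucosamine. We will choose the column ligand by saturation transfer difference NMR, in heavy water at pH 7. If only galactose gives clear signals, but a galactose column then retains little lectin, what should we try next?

Notice that we would have discarded a sugar for giving no signal. Just as transport must become growth to be counted, a contact must bring a resolved, nonexchangeable proton within about 5 Å of protein protons. Hydroxyl hydrogen bonds aren't directly seen, so we should suspect that our column lacks half the ligand.

Terminal signals alone never establish that the terminal sugar suffices. Test methyl β-galactoside and the β1,3 isomer beside the parent, each at 2 mM with 40 µM lectin. If only the parent binds, the neighbour and its linkage probably matter, so couple the disaccharide. If all three bind, galactose suffices for detectable binding, and you should examine affinity and coupling.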